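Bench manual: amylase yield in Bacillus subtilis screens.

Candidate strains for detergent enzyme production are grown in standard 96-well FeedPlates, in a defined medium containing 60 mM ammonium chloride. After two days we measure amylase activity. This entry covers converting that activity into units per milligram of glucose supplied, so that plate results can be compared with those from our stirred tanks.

Standard silicone plates deliver about half as much assayable glucose when ammonium exceeds roughly 20 mM.

1. Measure release in sterile production medium under screening conditions. Ammonium-free buffer would halve your apparent yields, even at identical pH and osmolality.
2. Harvest triplicate wells throughout two days, correcting for evaporation by weight, to obtain true masses.
3. Fit glucose = rate × time + initial burst, staying below about 13 mg to avoid saturation.
4. Divide total activity by the fitted harvest amount. Leave tank figures unadjusted, because pumped feeds bypass the silicone.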